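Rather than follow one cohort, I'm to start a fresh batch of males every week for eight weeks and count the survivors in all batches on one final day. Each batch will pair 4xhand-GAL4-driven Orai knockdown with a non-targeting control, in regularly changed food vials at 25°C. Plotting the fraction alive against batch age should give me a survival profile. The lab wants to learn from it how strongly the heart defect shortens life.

A single census still counts every earlier death, whatever caused it. Many of these knockdown males will have torn or blistered wings, and carrying those causes much of their early mortality, enough to more than double the apparent lifespan deficit. I can't sort that out on counting day, so I have to prevent it as each batch starts. I'll remove the wings from both genotypes on the day they eclose. Every week I'll also start clipped knockdowns and controls with tinC-GAL4, which doesn't harm wings, and blame the heart only if both drivers reduce survival.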